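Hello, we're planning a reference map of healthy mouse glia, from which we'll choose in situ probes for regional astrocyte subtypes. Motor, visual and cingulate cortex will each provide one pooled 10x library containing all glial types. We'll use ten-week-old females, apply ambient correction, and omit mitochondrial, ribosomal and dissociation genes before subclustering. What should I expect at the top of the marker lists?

Possibly a mixture of useful markers and false ones, because each place you sample travels through its own preparation. Whatever a preparation adds is then perfectly correlated with origin, and a ranking that rewards specificity will favour it.

For you, a gene inflated in the visual cortex library would look like a marker of visual astrocytes. It might even help create the subcluster that it appears to mark. You would overestimate regional diversity and buy probes for a boundary that isn't in the tissue.

Two names to watch are Cmss1 and Cdk8. Nothing about them suggests a technical problem, but in mouse droplet data they can run high in one library regardless of cell type. Ribosomal RNA reads assigned to the wrong genes may be responsible. I can't predict which of your libraries, if any, will show it.

Put both on your exclusion list beside Gm42418 and Malat1. Then, while you still have all the glia together, compare each pair of libraries within each cell type. A handful of unrelated genes that differ over twofold, in the same direction in astrocytes, microglia and oligodendrocytes alike, should join the list, whereas a coherent pathway should stay. Take the listed genes out of the variable features before PCA, and choose probes from the other markers of subclusters that survive.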